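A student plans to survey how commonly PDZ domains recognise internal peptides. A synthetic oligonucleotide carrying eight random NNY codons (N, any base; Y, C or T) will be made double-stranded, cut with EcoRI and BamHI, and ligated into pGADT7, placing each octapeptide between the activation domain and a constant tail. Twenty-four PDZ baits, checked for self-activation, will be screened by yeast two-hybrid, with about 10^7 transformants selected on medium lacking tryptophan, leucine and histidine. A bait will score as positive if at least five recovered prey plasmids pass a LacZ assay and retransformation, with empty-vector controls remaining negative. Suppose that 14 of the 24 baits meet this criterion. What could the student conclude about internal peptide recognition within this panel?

Our reporters respond to bait binding anywhere on the prey, so let's imagine these domains recognised only free C-termini. Would we still get colonies?

The constant tail is an unlikely source, since the empty vector should share it and is negative. NNY also excludes all three stop codons, so correctly made inserts keep the peptide internal.

However, synthetic oligonucleotides contain insertions and deletions. Losing one base gives us NYN and a different tail. Gaining one, or losing two, gives YNN, where 3 of 32 codons are stops, exposing random C-termini. If roughly 0.1% of clones end this way, 10^7 transformants include 10,000 conventional candidate ligands. A domain binding just one in a thousand would yield ten hits, clearing our threshold. These interactions would pass LacZ and retransformation while the empty vector stayed negative.

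We can therefore conclude that 14 baits bind library products, but cannot yet say that 14 recognise internal peptides. We should sequence each insert and its junctions, counting only distinct, in-frame clones with the intact tail, then check that representative peptides still bind when the terminal residues are changed. Baits that pass give us a minimum for this panel, since NNY omits five amino acids and samples internal motifs incompletely.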